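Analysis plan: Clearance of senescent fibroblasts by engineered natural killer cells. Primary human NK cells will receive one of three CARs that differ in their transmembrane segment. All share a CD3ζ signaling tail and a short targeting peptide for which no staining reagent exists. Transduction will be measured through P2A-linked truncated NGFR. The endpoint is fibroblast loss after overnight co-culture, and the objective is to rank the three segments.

Receptor protein will be verified before any normalization to NGFR. A linked marker can be abundant when one construct's CAR is nearly absent, so equal NGFR-positive counts could misattribute failed expression to poor signaling. The frequency of such failures is unknown, and every final construct will therefore be checked.

Around day five, about five million cells per culture, including donor-matched untransduced cells, will be washed and lysed. Equal protein will be blotted under reducing conditions with an antibody to cytoplasmic CD3ζ, initially at 0.2 µg/mL. GAPDH will be detected with a different antibody species and channel. NK cells contain endogenous CD3ζ near 16 kDa, so the CAR will be identified as a heavier band absent from controls.

Using unsaturated bands, expression will be estimated as (CAR/GAPDH)/NGFR-positive fraction. This index has no validated cutoff and does not establish surface display.

Comparably expressed constructs will be matched for NGFR-positive fraction and ranked. Substantial differences will be reported as confounding. Constructs with little or no CAR will be sequenced and retested marker-free, then compared in a shared, verified format.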